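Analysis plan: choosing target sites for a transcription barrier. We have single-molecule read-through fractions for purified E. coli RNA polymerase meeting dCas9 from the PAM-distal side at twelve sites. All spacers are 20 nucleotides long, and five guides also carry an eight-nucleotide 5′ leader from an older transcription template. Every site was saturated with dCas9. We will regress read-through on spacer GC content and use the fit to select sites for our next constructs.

Before fitting, classify each guide by how its 5′ end pairs. Check whether the leader can pair with either DNA strand at its site.

A leader that pairs with neither is expected to raise read-through. Polymerase rezips the DNA bubble and displaces the guide from its 5′ end, and a dangling tail probably helps that peeling begin. Saturation does not prevent eviction. A pooled regression could therefore blame GC content for the leader's effect and reject good sites. A leader that can pair with the displaced strand may instead bridge the bubble and strengthen the block.

The analysis will proceed as follows:

1. Fit the seven unextended guides as a provisional model.
2. Remake the other five without leaders, and measure both versions with identical chase time and GreB.
3. Correct for initial occupancy and spontaneous protein loss, measuring dCas9 loss for each guide.
4. Refit and select sites using only unextended guides.

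We will not subtract a fixed leader penalty. Evidence for the tail effect is thin, and its dependence on length and structure is unknown, so the paired measurements must supply its size.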